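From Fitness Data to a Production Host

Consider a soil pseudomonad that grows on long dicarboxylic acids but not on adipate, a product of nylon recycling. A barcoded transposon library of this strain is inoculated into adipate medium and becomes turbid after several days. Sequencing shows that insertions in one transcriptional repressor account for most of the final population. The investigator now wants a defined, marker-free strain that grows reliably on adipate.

Fitness is approximately log2(final abundance/initial abundance), with the typical gene set to zero. When the typical mutant cannot grow, even a feeble grower earns an enormous score. Deleting the winner may therefore accomplish little, especially if a second repressor restricts another part of the pathway. A pool of single disruptions cannot test that combination.

To find a partner, list every regulator with fitness above 1 and a t-score above 4 on adipate. Favor those that score strongly on related substrates, such as pimelate, but not on glucose. Then examine adjacent operons for negatively scoring catabolic genes that could complement the winner's targets.

Build three in-frame deletion strains in the first round: the winner, the partner, and the double. Do not wait for either single to succeed, because a necessary partner may do nothing alone. Compare lag, rate, and final density with the wild type in replicate on adipate and its relatives.

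This strategy requires a native, repressed pathway, and the evidence for it is narrow. If a single matches the double, keep the single.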